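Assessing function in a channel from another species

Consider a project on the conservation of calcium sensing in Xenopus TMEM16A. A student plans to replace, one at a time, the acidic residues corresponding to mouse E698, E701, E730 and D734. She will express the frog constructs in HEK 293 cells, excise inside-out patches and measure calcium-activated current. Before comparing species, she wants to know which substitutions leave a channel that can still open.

A positive control is useful only if the mutant can respond to it. High calcium serves for most single calcium-site mutants of mouse TMEM16A, but mouse D734R is silent at 10 mM. Strontium is no remedy, since D734A, D734C and D734R are all silent in 10 mM of that ion. Yet all three open robustly in millimolar cadmium. Cadmium has only about a thousandth of calcium's potency on wildtype, but substitutions at these four positions erode its potency much less.

These properties are known for the mouse channel in inside-out HEK 293 patches at +60 mV. For the frog protein, cadmium is the place to start, and the procedure includes a check that it acts as an activator, because it blocks some other channels.

First, prepare 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES at pH 7.2, observing the precautions for toxic metals. The solution must be free of EGTA and other chelators. Millimolar free cadmium is essential, as even wildtype mouse channels respond poorly to 100 µM.

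Second, apply this solution to the cytoplasmic face of wildtype frog channels at +60 mV and confirm that they open. If they do not, the test is unvalidated for this protein, and surface expression should be examined another way.

Third, give the same application to every mutant that fails to respond to high calcium, measuring the current above baseline.

Fourth, verify that the current subsides on washout and does not occur in untransfected patches.

A positive result demonstrates channels that can open. The current may be submaximal, and it does not locate the defect in binding or gating. A negative result in both ions cannot establish that channels are missing. The student should leave such mutants unclassified and carry every verified cadmium responder into the species comparison as a working channel.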